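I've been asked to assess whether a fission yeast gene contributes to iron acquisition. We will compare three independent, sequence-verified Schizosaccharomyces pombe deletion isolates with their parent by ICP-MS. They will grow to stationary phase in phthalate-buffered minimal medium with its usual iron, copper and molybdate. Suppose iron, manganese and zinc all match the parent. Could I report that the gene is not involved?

A failed knockout is the obvious worry with any negative result, but three verified isolates dispose of that.

What bothers me more is that every proposed readout is something the cell needs and regulates. A control system can conceal a weakened input by holding its output steady, and any visible effect may land on things it has no reason to control. Iron could be held steady here, and manganese and zinc are hardly independent witnesses, being essential themselves. I might dismiss a real acquisition gene on three reassuring numbers.

Budding yeast gives me grounds for that suspicion. With nutrients sufficient, its high-affinity uptake mutants can have normal levels of all three metals, and of copper, while unneeded molybdenum goes up. I couldn't have deduced that, and its cause is unknown. It also rests on little evidence, with other growth conditions giving reduced iron or copper. One suggested explanation involves acidification of the medium, so both my buffer and my species could undo the marker.

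I could report only that those three elements were unchanged. To say more, I'll add Mo, Cu and K, using four cultures per strain, and test a known uptake mutant and iron-limited parent with identical harvests and washes. If their Mo rises, high Mo in my isolates will suggest iron deficiency first, including a copper-supply problem, and faulty mitochondria second. Low Fe or Cu will count as a lead regardless. If the controls' Mo stays flat, normal Mo tells me nothing. Either way, I'll check growth with an iron chelator, induction of iron-starvation genes, and rescue by iron or copper before ruling on the gene.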